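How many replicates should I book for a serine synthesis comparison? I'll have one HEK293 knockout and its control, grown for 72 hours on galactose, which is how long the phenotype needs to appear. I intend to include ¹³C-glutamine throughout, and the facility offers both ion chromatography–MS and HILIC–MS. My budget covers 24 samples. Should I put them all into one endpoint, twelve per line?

Best answer: Before counting wells, ask how much signal each will contain. You're relying on a nutrient that belongs in the medium but feeds your pathway only slightly. When hardly any label enters a pathway, replication just gives a better estimate of something close to background. A faster entry route can do far more, so long as the measurement finishes before the cells lose their adapted state.

Glutamine gives weak labeling of 3-phosphoglycerate (3-PG) even at 72 hours. You could spend all 24 samples and still be unable to say whether the knockout makes less serine.

Grow on unlabeled galactose and trace with a short spike of [U-¹³C₆]glucose. Within 10–30 minutes it labels 3-PG well, and an established block can still be seen. Add it in a small volume to the old medium, with no wash.

Spend six samples finding the lowest dose that labels 3-PG well. Use twelve for the comparison: both lines, at 10 and 30 minutes, in triplicate. Keep six unpulsed for pool sizes. Run 3-PG and phosphoserine by ion chromatography and serine by HILIC. After natural-abundance correction, divide M+3 by the sum of M+0 through M+3, and check that 3-PG matches between lines before comparing its products.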